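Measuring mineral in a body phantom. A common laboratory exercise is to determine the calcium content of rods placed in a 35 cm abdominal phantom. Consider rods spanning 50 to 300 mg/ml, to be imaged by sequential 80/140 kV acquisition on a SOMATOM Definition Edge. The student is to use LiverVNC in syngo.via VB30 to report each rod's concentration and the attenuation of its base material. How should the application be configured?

Turn off the iodine beam-hardening correction. Its size adjustment is too large for calcium, so even with a calcium ratio entered, mineral remains in the virtual non-calcium image and concentrations fall short by roughly a fifth.

Then scan known calcium standards in the same phantom, regress 80 kV HU on 140 kV HU, and enter the slope, about 1.57. This procedure is established for these conditions. The ratio increases with size in sequential scans but decreases in split-filter scans, where the default correction can saturate values at either extreme. Calibrate each size and technique separately.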